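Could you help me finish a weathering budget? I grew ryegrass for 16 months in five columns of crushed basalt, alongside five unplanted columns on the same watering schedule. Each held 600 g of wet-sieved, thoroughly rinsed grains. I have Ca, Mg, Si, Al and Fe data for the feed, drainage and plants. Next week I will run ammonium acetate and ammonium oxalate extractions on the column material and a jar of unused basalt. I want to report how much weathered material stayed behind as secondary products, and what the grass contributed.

A quick budget that treats the jar as the background will come out too low, and may show negative secondary products. Despite your rinsing, unused basalt can yield more to both reagents than basalt leached for 16 months. Crushing probably leaves reactive faces, cracks and clinging fines that watering wears away, although this cause has not been tested directly. Final minus initial thus mixes what formed with the extractability that was lost, and you cannot borrow a factor to separate them.

First, run the unused and weathered grains through identical extractions with reagent blanks. For each element, subtract the blank molarity from the extract molarity, multiply by litres of extract, and multiply by column dry mass over subsample dry mass to get moles per column.

Second, tabulate starting and final amounts together as "acetate-extractable" and "oxalate-extractable". Head the difference "net change in extractability". Precipitates may have formed even where it falls below zero.

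Third, and most important, get the grass effect by subtracting the unplanted mean from the planted mean, with a confidence interval from your replicates. Both sets have had 16 months of leaching, which makes the comparison fair, though it cannot give absolute secondary formation.

Fourth, calculate drainage export minus feed inputs plus plant uptake, and present that separately as minimum release. Adding a negative extraction difference would erase dissolution you actually measured.

Fifth, plot drainage concentrations over time. A steep early decline would fit the loss of highly reactive material. If you saved grains after that decline, they might be a better baseline, but the idea is untested and would overlook anything precipitated earlier.

Finally, inspect the grain surfaces and check whether extract element ratios resemble your basalt's glass and minerals. Supersaturated drainage does not establish precipitation. Unless these checks support new phases, call secondary formation unresolved and give the final pools as ceilings on the secondary material the reagents recover.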